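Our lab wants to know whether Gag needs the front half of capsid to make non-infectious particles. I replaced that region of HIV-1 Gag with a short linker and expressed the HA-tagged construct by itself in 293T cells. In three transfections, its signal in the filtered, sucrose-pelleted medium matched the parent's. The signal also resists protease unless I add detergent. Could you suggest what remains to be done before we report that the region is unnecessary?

You still need to see particles. An assembly-defective mutant can pellet strongly, and Gag inside shed vesicles could also survive protease.

Transfect the linker mutant, parent and empty vector again, fix the cells around 48 hours later, and obtain thin-section electron micrographs from independent transfections. The parent should produce dense spheres roughly 100 nm wide. Call the region unnecessary only if the mutant also produces spherical buds and free particles. If you find only dense stretches of membrane, image its pellet as well. If that also lacks shells, report that recognizable particles require the region under these conditions.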